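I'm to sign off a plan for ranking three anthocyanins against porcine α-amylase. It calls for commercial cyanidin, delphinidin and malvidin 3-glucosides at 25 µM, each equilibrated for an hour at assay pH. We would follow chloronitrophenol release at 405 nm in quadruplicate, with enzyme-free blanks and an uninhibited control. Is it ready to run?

These pigments shift colour on entering buffer, but the hour's wait and the blanks allow for that.

What gives me pause is that the inhibitor stays in the light path with the product. Anything in a preparation that strengthens a product's absorbance can offset a real slowdown, unseen by the blank. Black carrot isolates can conceal their inhibition, possibly through compounds carried along during purification. Labs don't all agree, so with those I would check a null by calorimetry.

Our samples, however, are commercial monoglucosides, which rank alike by absorbance and by calorimetry. The dose is also well below the roughly 50 µM at which their own colour starts to overwhelm the reading. These are conditions in which the optical assay is a reasonable choice.

I'll approve the plan as written. We will subtract each blank, divide the initial rates by the control's, and rank the three from slowest reaction to fastest, reporting ties where differences fall within replicate error, as they may well do for such similar inhibitors.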